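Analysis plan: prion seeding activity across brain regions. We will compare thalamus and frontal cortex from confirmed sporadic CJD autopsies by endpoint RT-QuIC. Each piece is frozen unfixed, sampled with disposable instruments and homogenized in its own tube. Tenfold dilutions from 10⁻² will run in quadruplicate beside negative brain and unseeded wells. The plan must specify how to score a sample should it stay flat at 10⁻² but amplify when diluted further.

Reactive negatives at high tissue loads are a concern with dewaxed, paraffin-embedded human brain, where they occur in at least one assay. Such material calls for separate new blades for defacing and sampling, followed by a calling dilution chosen against dozens of matched negatives.

Our tissue is frozen and never passes through embedding or a microtome. Concentrated frozen homogenate is known to inhibit RT-QuIC, so the usual interpretation applies. We will score the flat 10⁻² wells as inhibited, omit them from the fit, and estimate each region's endpoint from the remaining dilutions.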